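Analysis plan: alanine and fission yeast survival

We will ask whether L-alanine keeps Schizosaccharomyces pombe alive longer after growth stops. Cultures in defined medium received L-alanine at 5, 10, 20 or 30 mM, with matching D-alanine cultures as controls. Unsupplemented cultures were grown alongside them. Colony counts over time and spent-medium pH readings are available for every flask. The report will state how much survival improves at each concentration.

At every dose, we will estimate three differences in mean lifespan, with confidence intervals: L minus unsupplemented (total benefit), D minus unsupplemented (control activity), and L minus D (stereospecific advantage).

Using D-alanine as the sole reference would subtract away any protection it provides. In budding yeast, D-serine can appear inactive at 5 mM yet extend lifespan at 10–30 mM, though less than L-serine. That evidence is narrow, so we will establish any alanine threshold from our own cultures. Neither unchanged pH nor inability to replace the nutrient will count as proof of inactivity.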